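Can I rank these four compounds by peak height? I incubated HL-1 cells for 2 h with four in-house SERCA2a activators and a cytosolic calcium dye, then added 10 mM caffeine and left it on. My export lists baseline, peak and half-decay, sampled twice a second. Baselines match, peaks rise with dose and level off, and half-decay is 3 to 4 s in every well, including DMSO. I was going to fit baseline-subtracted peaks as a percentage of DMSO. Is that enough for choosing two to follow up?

Yes, go ahead with that fit.

Peak height becomes doubtful when a treatment also slows calcium removal. CDN1163 can do this in HL-1 cells, drawing the decay out to tens of seconds. That enlarges the area and may lift the peak, so using it as the 100% mark can shortchange other compounds. Your half-decays match DMSO at every dose, and DMSO is your reference. There is no slowing to correct for and no reason to exclude doses on that account.

Subtract each well's baseline from its peak, divide by the average of that difference in the plate's DMSO wells, and multiply by 100. Fit a sigmoidal concentration-response curve for each compound. Since your curves level off, you can report both maximum and EC₅₀ and choose your two from those.

Read the taller peaks as support for greater store loading. The usual follow-up is thapsigargin-sensitive ATPase activity in cardiac microsomes, which ties the effect to the pump, although the order of potency may change there.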